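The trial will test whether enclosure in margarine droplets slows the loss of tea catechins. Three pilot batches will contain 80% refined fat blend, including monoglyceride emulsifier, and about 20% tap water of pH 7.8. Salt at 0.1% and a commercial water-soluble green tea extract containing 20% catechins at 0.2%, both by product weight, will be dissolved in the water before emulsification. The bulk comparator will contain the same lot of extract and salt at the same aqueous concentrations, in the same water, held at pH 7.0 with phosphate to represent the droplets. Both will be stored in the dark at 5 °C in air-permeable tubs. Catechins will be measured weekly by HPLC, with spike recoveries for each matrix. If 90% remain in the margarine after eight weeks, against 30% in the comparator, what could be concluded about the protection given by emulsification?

Retention of 90% against 30% means about an elevenfold difference in rate, if loss is roughly first order. Poor extraction from fat would tend to make the margarine look worse, and the spike recoveries check for it anyway. Light and temperature are matched. Oxygen dissolves well in fat and the tubs admit air, so I would not expect the droplets to stay starved of it for eight weeks.

Catechin oxidation depends steeply on pH, though, so much rests on whether 7.0 really represents the droplets. The tap water starts at 7.8, but what is it after the extract goes in? A dose of 0.2% of the product, all dissolved in a fifth of its weight, is 1% in the water, or about 10 grams per litre. Four fifths of that is something other than catechins, potentially including tea acids and acidic formulation aids. Tap water usually has only a few millimoles of bicarbonate per litre to resist them, and this recipe contains no milk protein or added buffer. The droplets could easily sit at pH 6 or below, while phosphate holds the comparator at 7.0.

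Catechins are much more stable in mild acid, because less is present in the readily oxidised, deprotonated form. A gap of one or two pH units could plausibly produce the entire elevenfold difference. The same aqueous phase might then retain 90% standing in a tub with no fat around it. Three batches would reproduce that misleading contrast nicely, and good recoveries would do nothing to expose it.

I could conclude that catechins keep better in this margarine than in neutral phosphate, but I could not credit emulsification. I think acidification is likely, although its size depends on the extract and the water's alkalinity. Before starting, I will measure the pH of the complete aqueous phase, and I will use an unbuffered portion of that very solution as the bulk comparator for each batch. Only an advantage over that would count as protection by emulsification.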